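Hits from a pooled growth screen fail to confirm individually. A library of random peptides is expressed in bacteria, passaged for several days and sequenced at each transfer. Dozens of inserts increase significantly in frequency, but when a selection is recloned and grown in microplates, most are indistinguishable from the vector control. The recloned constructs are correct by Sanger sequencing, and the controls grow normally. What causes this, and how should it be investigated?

Most likely, the advantages are too small for microplates to detect: 1% per generation gives roughly 1.6-fold enrichment over 50 generations. Consider these causes in order:

1. The assays differ. Serial transfer also selects on lag and stationary survival, so compete fresh clones against a marked vector control under screen conditions, swapping markers.
2. The baseline is misleading. Neutral inserts rise when most others are harmful, so recalculate fitness against empty vector or other neutral controls.
3. Inserts hitchhiked with host or backbone mutations. Compare evolved isolates with fresh transformants, and sequence those whose advantage disappears.
4. Hits are counting noise. Require adequate starting counts, replicate agreement and false discovery control.

Reanalyse first, and group near-identical hits into families, since variants of one clone can pass these filters and look like independent hits. Then compete about ten surviving hits from different families. If results remain ambiguous, rescreen a small, freshly cloned pool with several barcodes per insert.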